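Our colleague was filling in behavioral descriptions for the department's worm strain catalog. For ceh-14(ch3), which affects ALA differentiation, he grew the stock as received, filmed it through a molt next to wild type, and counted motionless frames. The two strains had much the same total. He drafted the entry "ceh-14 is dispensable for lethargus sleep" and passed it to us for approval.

Change the entry to "this strain had similar total quiescence," and check its background before describing the gene. A ceh-14(ch3) stock is among those carrying fln-2(ot611). The same allele occurs in stock-center ceh-17(np1), whose roughly normal totals give way to a deficit once it is outcrossed. Counting motionless frames cannot distinguish a dispensable gene from a suppressed defect.

He should genotype fln-2 in his mutant, reference strain and crossing males, then backcross to verified wild type, keeping ch3 and excluding ot611. The resulting line should be filmed together with the original and the reference.

He should also regress sleep bout length on preceding motion bout length and compare slopes between genotypes, accounting for repeated measurements of each worm. In ceh-17 mutants, the normal positive relationship is impaired in either background, even where totals look healthy.

Masking is established for only that ceh-17 stock, and the responsible variant is uncertain, so he should not assume it here. If outcrossed ceh-14 animals still sleep normally, that negative result belongs in the catalog.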